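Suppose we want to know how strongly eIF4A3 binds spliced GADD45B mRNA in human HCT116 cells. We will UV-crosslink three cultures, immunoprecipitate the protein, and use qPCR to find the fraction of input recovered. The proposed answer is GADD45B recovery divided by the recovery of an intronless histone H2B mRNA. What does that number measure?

Every RNA's recovery equals its nonspecific background, b, multiplied by its enrichment, E. With similar backgrounds, the proposed ratio becomes:

(b × E_GADD45B)/(b × E_H2B) = E_GADD45B/E_H2B

This equals target enrichment only when E_H2B is 1. Yet eIF4A3 crosslinks above control levels to human histone RNAs as a class, presumably through light occupancy. Laboratories obtain different results, so measure E_H2B as specific recovery divided by matched control IP recovery.

If it is about 1, retain H2B. If it is higher, first try estimating b from the GADD45B amplicon in the control IP.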